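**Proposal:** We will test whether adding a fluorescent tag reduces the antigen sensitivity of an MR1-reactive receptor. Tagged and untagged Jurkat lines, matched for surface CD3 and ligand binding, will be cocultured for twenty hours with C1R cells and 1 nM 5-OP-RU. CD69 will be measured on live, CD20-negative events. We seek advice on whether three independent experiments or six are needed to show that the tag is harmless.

**Review:** Presenting cells contaminating the analysis would be a common objection, but the CD20 gate removes them. My concern is that a possible handicap is assessed only after a long opportunity to overcome it. Wherever a product accumulates towards a limit, slow and fast producers can end in the same place. Certain yeast mutants that pair their chromosomes poorly, for example, look much improved after prolonged meiotic arrest, probably because the DNA breaks they need go on accumulating.

Here the potentially slow producer is the tagged line, and the product is CD69. Overnight incubation lets a weaker receptor catch up, even one that needs about ten times more ligand early on. The error favours declaring the tag harmless, and six experiments would merely make that misleading agreement more precise.

Please fix the timing before the replicate number. Compare CD69 at about four hours, first piloting 2, 4, 6 and 20 hours to confirm that the untagged line is above background and still climbing at the chosen time. Run 0.0001–1 nM ligand in triplicate, with anti-CD3 controls stopped alongside. Decide what shift in the required dose would be unacceptable, and use the day-to-day variation in these early curves to calculate how many experiments could exclude it.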